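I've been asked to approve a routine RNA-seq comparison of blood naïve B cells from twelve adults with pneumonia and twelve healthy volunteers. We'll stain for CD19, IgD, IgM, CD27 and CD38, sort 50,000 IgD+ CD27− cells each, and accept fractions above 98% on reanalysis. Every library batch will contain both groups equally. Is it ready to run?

Batch effects would be most people's first concern, but the batches are balanced.

The acceptance test, however, repeats the measurement used for selection. Whatever fools that measurement once will fool it twice, so samples can pass equally well while containing different things. Memory cells that stain IgD+ CD27− would count towards our 98%, and if patients have more, I'd attribute their transcripts to pneumonia acting on naïve cells.

Reports conflict on whether this matters. Gated computationally from CITE-seq, which reads surface proteins by sequencing, the population can be nearly a third memory, varying with disease. Fluorescence sorts from healthy adults seem far purer, and nobody knows why.

I'll approve it with one addition: receptor reconstruction from every donor's reads. I want essentially unmutated IgM/IgD sequences, and I'll compare the heavily mutated share between groups, carrying any difference into a sensitivity analysis. The panel stays as it is unless that reveals contamination. Further gating on CD20, CD21 and CD24 discards many cells on purely computational evidence, and I'd still have to check for disease bias afterwards.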